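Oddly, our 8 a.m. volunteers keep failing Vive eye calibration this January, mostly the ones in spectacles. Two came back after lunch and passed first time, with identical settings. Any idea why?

My best bet is condensation. Spectacles that have just come in from January air mist up when enclosed against a warm face, and a headset left in a cold room overnight does the same. Even a faint film blurs the cameras' view of the pupils. By lunchtime, everything has warmed up.

At the next failure, lift the headset off and immediately inspect both sets of lenses with a torch, then work through these possibilities:

1. If the spectacles are misted or feel cold, give them 10 to 15 minutes indoors and clean them with a dry microfibre cloth. Wiping alone won't last, because cold lenses fog again. An antifog wipe suitable for coated spectacles helps stubborn cases, and face masks should come off if possible, since they direct breath upwards.

2. If the headset lenses are misted, it needs warming too, which would also explain the failures in people without spectacles. Run it for 20 to 30 minutes before the first session with the displays awake. The time needed varies, so check that the lenses stay clear when worn. Store it away from windows and check when the heating comes on, but don't use a radiator or hairdryer.

3. If there is no mist and yours is a Vive Pro Eye, check the rubber light-blocking flaps at the bottom. Spectacles can push them against the lenses and cover the tracker's illuminators, so fold them down at every fitting. This could explain a pass on a second visit, though not the morning pattern.

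4. If everything is warm and clear, look at the eyes. Cold wind makes them water, and sleepy lids can cover part of the pupil. Let people dab their eyes and settle for a few minutes, then refit the headset and ask them to keep their eyes comfortably open while following the dot.

Tomorrow, I would switch the headset on at 7:30 and do consent and questionnaires first, so the spectacles warm up without costing you time. Let each volunteer wear the headset for a couple of minutes before calibrating. If the failures stop, make that your routine. If they persist, book spectacle wearers later or ask them to wear contact lenses if they have them.

Also check the data from this month's early volunteers who did pass, as slight fogging may have increased their dropouts.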